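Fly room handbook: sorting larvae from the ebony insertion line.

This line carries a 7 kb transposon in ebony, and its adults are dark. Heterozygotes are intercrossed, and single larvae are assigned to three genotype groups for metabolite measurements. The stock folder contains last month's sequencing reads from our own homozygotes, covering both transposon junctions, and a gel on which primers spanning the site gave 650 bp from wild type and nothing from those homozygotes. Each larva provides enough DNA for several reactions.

Use the standard three-primer PCR for this line. That assay fails when a stock does not match its annotation. For example, e^1 can yield a wild-type-sized band across its listed exon 2 insertion, making the e^11 deletion a safer choice. Findings on that problem are mixed, so each stock needs checking. Ours already has sequenced junctions and lacks the normal band, so no change of allele is needed.

1. Combine the two flanking primers with one pointing outward from the transposon. Aim for a junction product near 350 bp, so that it separates clearly from 650 bp.
2. Extend for about one minute with Taq. This copies both short products without spanning the 7 kb insert.
3. Include all three known genotypes and a water blank. The heterozygote reveals whether one product outcompetes the other, and the blank reveals contamination.
4. Score 650 bp alone as wild type, 350 bp alone as homozygous mutant, and both as heterozygous. Repeat empty lanes, since they indicate failed reactions.
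5. Compare totals with 1:2:1 to catch systematic miscalls.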